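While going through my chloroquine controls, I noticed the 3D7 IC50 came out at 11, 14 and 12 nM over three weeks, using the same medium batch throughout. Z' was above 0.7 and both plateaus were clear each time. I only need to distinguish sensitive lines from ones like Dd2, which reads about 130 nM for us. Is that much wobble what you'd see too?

Yes, that is normal variation, and tighter than many laboratories manage. Your values average about 12 nM with a coefficient of variation near 12%, and independent runs commonly differ by 1.5 to twofold. They are also where 3D7 should be, and with Dd2 about tenfold higher, you have ample separation.

Carry on as you are, with 3D7 and Dd2 in each run. Keep a running plot of their IC50s, and look into it only if one moves more than about twofold from its usual value or drifts steadily. When that medium batch runs low, test the new one alongside it once so that any shift is easy to explain.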